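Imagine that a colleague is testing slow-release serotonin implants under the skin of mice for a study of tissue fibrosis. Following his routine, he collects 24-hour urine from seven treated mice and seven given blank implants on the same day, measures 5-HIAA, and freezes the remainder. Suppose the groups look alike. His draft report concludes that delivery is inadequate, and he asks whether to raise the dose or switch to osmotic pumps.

He should measure serotonin in the frozen urine before making either change. His conclusion assumes that extra serotonin must show up as extra 5-HIAA. In mice with liver tumors engineered to secrete serotonin, that can fail for reasons still unknown: urinary serotonin rises and the right heart valves enlarge while 5-HIAA hardly shifts. Implants may not behave that way, and even the tumor findings differ between labs, so he needs to check which marker distinguishes his own groups.

He should assay serotonin, 5-HIAA and creatinine from each collection, using spiked urine to confirm that low serotonin concentrations are measurable. He can then compare log(serotonin/creatinine) between treated and blank-implant mice. This takes no new animals and might spare him an unnecessary dose increase.

If serotonin alone is raised, he should keep the implants, use serotonin as his main readout, and put both results in the report. If neither marker is raised, he should check release from the implants and serotonin in blood, and change the delivery only if those point to a shortfall.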